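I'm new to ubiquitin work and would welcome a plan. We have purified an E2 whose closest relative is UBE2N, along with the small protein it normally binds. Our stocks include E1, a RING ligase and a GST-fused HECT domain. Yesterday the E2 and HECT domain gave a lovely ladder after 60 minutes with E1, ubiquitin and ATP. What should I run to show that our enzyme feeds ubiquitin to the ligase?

Most people would begin by leaving out each ingredient and trusting a blank no-E2 lane. That shows only that the preparation is needed. A truncated HECT ligase can produce the same pattern with an E2 variant incapable of being charged. Support for this is narrow and may not extend to your ligase, so check directly.

First, see whether your E2 takes up ubiquitin. Combine 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in buffer with magnesium. Keep out both ligases and the binding partner, since they can weaken the band. Stop within ten minutes at room temperature and split the sample. A thioester runs roughly 8.5 kDa above the E2 in the nonreduced half and is missing from the reduced half.

Second, prepare your most important control, an E2 whose catalytic cysteine is changed to alanine. Serine will not do, as it can accept ubiquitin. Use the same purification, and confirm that the protein folds but fails to charge.

Third, repeat yesterday's reaction with matched concentrations of mutant and wild type. Add tubes lacking E1, E2, ligase or ATP, sacrificing extra dropouts before the mutant if space is tight. Reduce the samples and probe for ubiquitin.

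Fourth, try both forms with your RING ligase, if compatible, because it depends on the E2 to do the chemistry. Run all ligase assays with and without the partner. It usually enables K63-linked chains with UBE2N-type enzymes, but its reported effects are inconsistent. A lane without a smear may still hold monoubiquitinated protein or free chains, so keep the 17 kDa region for di-ubiquitin.

You can conclude transfer when the thioester forms and the HECT ladder needs the cysteine. If the ladder survives the mutation, your wild type is neither proven nor excluded. Cut the time or concentrations, obtain full-length ligase, or purify charged E2 and watch it unload onto the ligase with no E1 present.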